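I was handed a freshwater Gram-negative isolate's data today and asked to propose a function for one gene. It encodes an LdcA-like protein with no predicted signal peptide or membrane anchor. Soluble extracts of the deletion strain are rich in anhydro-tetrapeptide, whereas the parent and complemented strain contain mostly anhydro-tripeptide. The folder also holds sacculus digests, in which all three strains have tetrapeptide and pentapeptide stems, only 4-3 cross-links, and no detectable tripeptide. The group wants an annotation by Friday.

My first thought is a missing recycling carboxypeptidase. Could the strains simply be shedding different fragments? That happens when the parent's wall contains tripeptide stems made by an L,D-transpeptidase and the deletion takes them away. The soluble pool then follows the wall, with no change in cytoplasmic trimming.

But this parent's wall has neither tripeptide stems nor 3-3 links, so the mutant had none to lose. The parent's soluble tripeptide is evidently being made after the fragments are released. I can read the two peaks as substrate and product in the ordinary way, and I see no reason to request import mutants to rule out a wall contribution.

That leaves routine work. I will verify the peak identities from their fragmentation, normalize the areas to biomass and the internal standard, and check that the replicates agree. Complementation ties the change to this gene, the protein family fits removal of the terminal D-alanine, and the lack of an export signal fits the cytoplasm.

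I will propose a recycling L,D-carboxypeptidase, with its cytoplasmic location marked as predicted.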